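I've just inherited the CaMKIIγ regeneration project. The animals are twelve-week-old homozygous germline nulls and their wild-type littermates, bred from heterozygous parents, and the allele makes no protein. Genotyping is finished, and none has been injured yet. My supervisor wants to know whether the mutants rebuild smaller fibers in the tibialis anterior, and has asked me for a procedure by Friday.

Most people would injure once and compare fiber areas two weeks later. Before adopting that, I should ask whether the mutant muscle would really start repair without the kinase.

It might not if the gene had been deleted with Pax7-CreERT and tamoxifen. Resting satellite cells seem able to hold previously made CaMKII for three months or more, and the surrounding fibers keep working genes. In that situation I would use a first injury to dilute the protein, wait eight weeks, verify its loss by blot, and score a second injury.

These mice, however, are germline nulls. Their satellite cells and fibers never had a functional copy, so there is no old CaMKIIγ to clear. One injury is the right design, and here is my procedure.

1. I'll match the groups for sex and age, starting from six to eight mice each and checking that number against our usual variation between animals.
2. I'll inject one tibialis anterior per mouse with cardiotoxin under our approved anesthesia and analgesia protocol, keeping dose and technique constant.
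3. I'll leave the opposite leg uninjured, since lifelong absence of a gene could alter baseline fiber size.
4. On day 14, I'll freeze both muscles, cut sections at the mid-belly, and stain for laminin and nuclei.
5. With the slides coded, I'll measure across whole sections, using central nuclei to identify regenerated fibers on the injured side.
6. I'll calculate one mean per muscle and compare genotypes with the mouse as the unit, reporting the difference and its confidence interval beside the uninjured values.

If the mutants have smaller regenerated fibers, I'll describe that as an effect of losing CaMKIIγ throughout the body, because nerves and immune cells lack it as well. I can book the injections for next week.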